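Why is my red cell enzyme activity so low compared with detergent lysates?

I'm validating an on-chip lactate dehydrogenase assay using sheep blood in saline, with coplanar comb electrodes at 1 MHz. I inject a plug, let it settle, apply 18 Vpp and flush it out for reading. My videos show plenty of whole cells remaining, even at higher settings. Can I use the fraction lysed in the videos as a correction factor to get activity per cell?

Get complete lysis first, or your correction will mostly reflect where cells happened to sit. In a settled plug, negative dielectrophoresis nudges them onto the electrode midlines, where the field is weakest. The same 18 Vpp might work if you pumped them continuously across the edges. Support for this is observational, so look for rows of survivors in your footage.

Set flow rate to channel cross-section times 1–2 mm/s and check that unpowered cells pass through. Apply your largest amplitude, wait a few residence times (length divided by speed), and compare upstream with downstream. You're after cells going in, none coming out and none being trapped. Power down to confirm that they return, allow cooling, and retry about 1 V lower until you see survivors. Redo this for each speed you might use, as the minimum climbs with speed.

Collect lysate at a passing combination, count it for leftover cells, and divide activity per volume by the input cell concentration. Keep runs short and monitor the outlet. Temperatures near 50 °C invalidate the lysis test, and your enzyme may suffer sooner, so recheck against detergent.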